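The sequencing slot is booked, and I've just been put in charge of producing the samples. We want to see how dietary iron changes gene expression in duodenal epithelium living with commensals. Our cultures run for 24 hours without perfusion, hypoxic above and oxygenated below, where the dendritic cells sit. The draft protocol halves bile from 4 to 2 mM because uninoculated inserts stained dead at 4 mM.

Before collecting RNA, I need to revisit that halving. Bile that kills sterile hypoxic monolayers may be harmless with commensals present, while less bile may let them overgrow. I could end up sequencing injury. This protection isn't widely established, so I'll test fully assembled cultures at 0, 2, 4 and 8 mM, alongside sterile counterparts. My iron experiment gets the dose closest to 4 mM whose inoculated wells match bile-free, sterile hypoxic wells for viability and dye leakage, within replicate scatter. Damage from either component alone won't veto it.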